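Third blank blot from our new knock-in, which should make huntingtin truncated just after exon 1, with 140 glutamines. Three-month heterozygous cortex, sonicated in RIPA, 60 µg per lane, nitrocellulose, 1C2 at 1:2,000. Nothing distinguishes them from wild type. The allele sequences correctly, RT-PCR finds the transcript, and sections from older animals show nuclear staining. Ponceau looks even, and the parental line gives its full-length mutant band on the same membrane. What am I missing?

My best bet is the antibody. At knock-in levels, 1C2 can miss exon 1-sized huntingtin on blots despite the long polyglutamine tract. The parental band only validates detection of soluble, full-length protein.

Try mEM48, starting at 1:50 and titrating, provided your allele retains its epitope just after the human proline-rich region. Results vary between labs, so compare it with 1C2 on duplicate lanes. Load uncleared lysate, keep the nitrocellulose, and transfer the whole gel, including the stack. Look near 50 kDa on a Tris-glycine gradient, or nearer 100 kDa on Tris-acetate, using repeat-matched exon 1 transgenic lysate to locate the band. It must be absent from wild type, since mouse IgG heavy chain also runs at 50 kDa.

Some protein may have aggregated, though three-month cortex should still have a soluble pool. Aggregates survive RIPA and sonication, so they pellet or stay in the well, and 1C2 recognizes them poorly. Take uncleared homogenate and any saved pellets into 2% SDS, filter through 0.2 µm cellulose acetate, and probe with MW8, S830 or mEM48. Include wild type and an older mutant. Favor S830 if your construct adds residues after exon 1, which can affect MW8 binding. To get a band, treat the pellet with concentrated formic acid for an hour at 37°C, dry it, neutralize and blot with mEM48.

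If the soluble pool is too small to see in 60 µg, immunoprecipitate from 1 mg with MW1 or 3B5H10, ideally using mice aged three to four weeks.

If all are negative, check expression by qPCR against the parental line. A premature stop can trigger nonsense-mediated decay while leaving enough transcript for ordinary RT-PCR. Staining three-month sections with antigen retrieval gives you a fallback that needs no extraction.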